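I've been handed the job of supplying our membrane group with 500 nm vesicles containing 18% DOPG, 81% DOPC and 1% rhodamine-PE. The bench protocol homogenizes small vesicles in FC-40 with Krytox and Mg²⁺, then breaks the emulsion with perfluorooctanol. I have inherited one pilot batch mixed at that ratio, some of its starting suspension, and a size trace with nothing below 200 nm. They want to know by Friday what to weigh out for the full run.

The trace suggests fusion is working, but it tells me nothing about composition. This route retains only about a third as much DOPC and dye, proportionally, as DOPG. Copying the pilot recipe could therefore give me around 40% DOPG and a more negative surface.

My priority is LC-MS on both inherited samples, with internal standards. I'll take final over initial standardized signal for each lipid and scale those ratios so DOPG equals 1. Those are my retentions rᵢ, and my targets tᵢ then give starting fractions xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ).

Penciling in one third, I get 18/(18 + 243 + 3), or 6.8% DOPG, with about 92% DOPC and 1.1% dye.

I can't promise that recipe yet. The correction is unvalidated, and retention might vary with composition. I'll make small batches at 5%, 7% and 10%, checking yield because lowering DOPG may cost me vesicles.

A second round of LC-MS will decide which to scale up. Zeta potential against extruded standards in matching buffer is only supporting evidence, since residual Krytox or magnesium could move it.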